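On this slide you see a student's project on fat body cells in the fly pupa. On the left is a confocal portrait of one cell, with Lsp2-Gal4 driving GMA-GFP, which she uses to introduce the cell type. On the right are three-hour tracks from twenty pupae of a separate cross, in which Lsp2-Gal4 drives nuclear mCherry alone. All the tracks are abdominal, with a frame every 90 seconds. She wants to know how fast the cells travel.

Most of you would divide path length by time, average within each pupa, and then average across pupae. Here you would be right. Trouble comes when the tracked cells themselves express an actin reporter. With this driver, Utrophin-GFP slows them, and even the familiar GMA-GFP changes their speed without obviously spoiling the picture. If one genotype had to supply both panels, you would pick LifeAct-GFP, which causes no significant change. But her tracks come from animals with no actin reporter at all. She can do the ordinary calculation and report it.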